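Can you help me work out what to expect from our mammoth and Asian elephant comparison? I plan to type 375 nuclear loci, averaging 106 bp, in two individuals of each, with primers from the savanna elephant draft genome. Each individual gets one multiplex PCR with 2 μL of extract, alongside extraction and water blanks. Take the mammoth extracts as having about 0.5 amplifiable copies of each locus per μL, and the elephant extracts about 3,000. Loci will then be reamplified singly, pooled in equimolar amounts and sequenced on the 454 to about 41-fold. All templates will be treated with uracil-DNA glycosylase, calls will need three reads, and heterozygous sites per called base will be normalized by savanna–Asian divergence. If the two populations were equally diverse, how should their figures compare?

The mammoth figure should come out at roughly a quarter of the elephant figure, even with equal true diversity.

The cause is allelic dropout. Modest amplification bias between alleles would matter little at 41-fold coverage, but here one allele will often never enter the tube. Two microlitres of mammoth extract holds, on average, one copy of each locus, or half a copy of each allele. With Poisson sampling, a given allele is present about 39% of the time. Both are present about 15% of the time, and at least one about 63% of the time. Among loci that amplify, only about 15/63, or a quarter, of true heterozygotes can therefore be detected. The elephant reactions start with about 6,000 copies and will reliably contain both alleles.

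Reamplification, equimolar pooling and the three-read rule cannot restore a missing allele, so you will get well-supported but false homozygous calls. Uracil-DNA glycosylase deals with deamination errors, the blanks check contamination, and normalizing by divergence divides both figures by the same number. Expect about 37% of loci to fail outright in each mammoth as well.

Aim for at least 10–20 amplifiable copies per reaction using concentrated extract, or combine calls from roughly ten independent first-round PCRs. Alternatively, sample one allele per locus from each individual and count differences between the two individuals of each species, a diversity estimate that random dropout does not bias.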